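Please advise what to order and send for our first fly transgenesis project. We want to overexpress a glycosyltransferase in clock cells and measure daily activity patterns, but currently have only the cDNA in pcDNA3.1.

Order pUASTattB, available from the Drosophila Genomics Resource Center, and subclone your coding sequence into it, since pcDNA3.1 lacks the UAS sites and integration machinery you need. Alternatively, pay a synthesis company to make the finished construct, which is worthwhile if you rarely clone. Include a fly Kozak sequence and a stop codon. For a typical Golgi glycosyltransferase, put a small tag such as HA at the C terminus, away from the N-terminal anchor, unless that end carries a retention signal.

Verify the whole plasmid by sequencing, then send a midiprep to an injection service such as BestGene or Rainbow Transgenic Flies. Expect to supply roughly 20 to 50 µg, but check their requirements and any import paperwork. Request phiC31 integration at attP2 on chromosome 3, with transformant screening and balancing. They supply the injection stock, and you should have flies in two to three months. A catalytically dead version at the same site tests whether an effect needs catalysis, so send it together. Also send lacZ and luciferase in the same vector, or buy matching attP2 lines. Even unrelated proteins driven by tim-Gal4 can shift day/night activity, which parental controls miss, and the dead enzyme can't replace these because it may retain binding functions.

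Meanwhile, order tim-Gal4, Pdf-Gal4 for narrower expression, w1118 and balancers from Bloomington. You'll also need TriKinetics monitors, tubes and an incubator with programmable lighting. Backcross the lines for about five generations, then record all the crosses alongside their parental controls. A specific effect should differ from both parents and both unrelated proteins.

Before ordering anything, search FlyBase and FlyORF, as a UAS line for your gene may already exist.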